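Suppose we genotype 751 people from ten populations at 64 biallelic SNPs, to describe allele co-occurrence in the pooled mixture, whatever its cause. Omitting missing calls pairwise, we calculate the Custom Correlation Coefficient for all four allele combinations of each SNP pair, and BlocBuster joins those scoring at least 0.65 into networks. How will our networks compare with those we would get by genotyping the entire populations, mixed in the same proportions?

With 2,016 SNP pairs and four scores each, we might wonder how many of the 8,064 comparisons will pass by luck. On the usual scaling, independent alleles score at most about 0.63, and even then reaching 0.65 takes a genotype correlation of roughly 0.16. Sampling error in 751 people is about 0.04, so unless many calls are missing, we expect well under one such link overall. Associations created by pooling belong to the mixture we want to describe. Our networks should therefore closely match those from the entire populations, differing mainly in a few links near 0.65, which may occasionally join or split a cluster.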